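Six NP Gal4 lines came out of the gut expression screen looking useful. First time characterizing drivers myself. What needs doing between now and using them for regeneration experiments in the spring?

The main job is to establish which cells each line labels, both at rest and after damage, then get the best two or three combined with tub-Gal80ts.

Cross all six to a nuclear UAS-GFP now. Dissect about ten mated females per line at 5 to 7 days old and image the whole midgut at fixed settings. Use Delta for stem cells, Su(H)GBE-lacZ for enteroblasts, Prospero for enteroendocrine cells, and large polyploid nuclei for enterocytes, with esg-Gal4 as a benchmark. Check visceral muscle, tubules, fat body and brain too, since expression there can influence regeneration.

Repeat after your intended injury, for example one or two days on 25 µg/ml bleomycin or 3 to 5% DSS in 5% sucrose, alongside sucrose alone. Confirm the response with phospho-histone H3. This is the test I'd least want to skip, because enhancer traps can switch cell types after damage. G-TRACE helps separate current from past expression.

Start the Gal80ts crosses as soon as you have favorites, allowing two to three months, or longer with backcrossing. Kyoto and FlyBase list insertion sites for many NP lines. Check that finished stocks are silent at 18°C, induce within a few days at 29°C, and regenerate normally when crossed to w1118, since the insertion itself may disrupt a gut gene.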